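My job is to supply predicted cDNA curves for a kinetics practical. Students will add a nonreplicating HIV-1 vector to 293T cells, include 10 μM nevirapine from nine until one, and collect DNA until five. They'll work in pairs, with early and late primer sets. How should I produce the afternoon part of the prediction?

That stretch follows the end of a treatment. An equation restores the full rate the instant I set the inhibitor to zero, but living cells can carry the effects of an exposure well beyond it. If I let all the waiting particles go at one o'clock, I'll draw a surge, and students with sound data will think they've botched the extraction.

What about adding decay? At 0.3 per hour, about 30% would survive the pause. Even that correction promises too much recovery, because synthesis stays suppressed after this pulse, for reasons unresolved.

So I'll sketch a flat or gently rising line, with late products more suppressed than early. The evidence is too slim to supply numbers, so I'll rehearse with untreated, pulsed and continuously treated wells, sampling hourly from washout and next morning. If my model overshoots, I'll try a lag or a fraction that never restarts, then test it on a pulse length I haven't fitted.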